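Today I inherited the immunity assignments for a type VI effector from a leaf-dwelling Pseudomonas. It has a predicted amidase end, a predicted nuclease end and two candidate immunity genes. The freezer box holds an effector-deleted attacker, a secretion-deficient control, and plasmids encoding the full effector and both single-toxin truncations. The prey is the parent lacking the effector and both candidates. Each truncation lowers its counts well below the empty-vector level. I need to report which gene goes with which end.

My first question is whether this prey can reveal both pairs. Self-competition misleads when the producer's species tolerates a delivered domain despite losing immunity. That domain then looks dead, and its immunity gene looks useless. I would need a susceptible second species and an attacker without its other antibacterial effectors to see them.

Here, however, each truncation already kills the deletion strain. It is susceptible to both ends, so I have two losses of viability to rescue, and self-competition will do. The attacker can keep its other effectors because the prey retains immunity to them.

1. I will make four prey strains carrying empty vector, the first candidate, the second, or both, using the same backbone and a marker that allows selective counting.

2. I will use attackers carrying empty vector, the full effector, or each truncation, alongside the secretion-deficient control. I will check that both truncations retain the whole secretion domain and that all three proteins are secreted.

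3. I will compete every attacker against every prey in independent replicates, starting with four attackers per prey cell for four hours on agar. If the full effector and empty vector separate poorly, I will adjust the ratio or time.

4. I will recover the spots, plate dilutions on medium selecting for prey, and compare log-transformed counts with those for the same prey facing the empty-vector attacker.

5. I will assign a gene to an end when it protects against that truncation and the other gene does not. Because both ends harm this prey, protection against the full effector should require both genes. If neither gene rescues a truncation, I will check immunity protein expression before questioning the candidates.

I can start transforming the four prey strains tomorrow.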